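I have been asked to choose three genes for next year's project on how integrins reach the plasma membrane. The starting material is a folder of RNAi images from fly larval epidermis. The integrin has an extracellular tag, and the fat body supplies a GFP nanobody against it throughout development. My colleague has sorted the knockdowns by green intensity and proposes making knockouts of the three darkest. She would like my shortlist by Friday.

That ranking assumes a dark cell failed to deliver integrin. But these larvae are never rinsed, and each labeled integrin takes its nanobody along when it is internalized. I cannot count on acid or proteases to erase that store. Our darkest hits could be uptake genes, which would send the project in the wrong direction.

At steady state, green equals S(1 + kT), with S the surface fluorescence, k the internalization rate constant and T the lifetime of internal fluorescence. If kT were 4, abolishing uptake while doubling surface integrin would leave just 40% of the signal. The experimental support is narrow and comes from another receptor, so I need my own checks.

1. I will add a cytoplasmic red tag. Red-only puncta suggest outbound carriers, while double labeling means present or past surface exposure. Green must vanish without the extracellular tag.
2. Above all, I will compare summed punctate and diffuse green in wild type. Bleaching directly tagged integrin should help assign the pools, since membrane recovers laterally and isolated vesicles recover poorly. Adhesions can also be immobile, so I need AP-2 and Rab7 overlap too.
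3. I will score intensity and puncta density separately for each knockdown. A drop in both flags possible reduced uptake.
4. I will block uptake acutely with temperature-sensitive dynamin, heat controls identically and count puncta by region. Disappearance supports an endocytic origin. Persistence is inconclusive, so I would verify the block, then use both colors, endosome markers and AP-2 depletion.
5. I will check red for low expression or retention, and confirm that nanobody secretion continues.
6. I will examine distribution with a direct endogenous tag, since overexpression can misplace receptors.

A gene makes my shortlist only if integrin is produced but fails to reach the membrane. Friday's choices will be provisional.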